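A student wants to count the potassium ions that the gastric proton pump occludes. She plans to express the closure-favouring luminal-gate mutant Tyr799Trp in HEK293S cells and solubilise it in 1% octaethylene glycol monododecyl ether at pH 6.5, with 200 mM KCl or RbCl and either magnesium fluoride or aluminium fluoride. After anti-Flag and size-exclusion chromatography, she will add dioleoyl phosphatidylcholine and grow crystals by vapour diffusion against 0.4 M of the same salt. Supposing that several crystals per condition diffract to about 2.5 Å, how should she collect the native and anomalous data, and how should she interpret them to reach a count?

From the pump's side, every stage favours the state to be counted. It meets abundant potassium or rubidium at solubilisation, while metal fluoride mimics phosphate and holds it in an occluded E2-P-like state. Ions may exchange during chromatography and days of crystal growth, but 200–400 mM salt far exceeds the roughly millimolar affinity, so vacancies refill. Loss would require a low-salt wash or soak, which is avoided by keeping the cation and fluoride complex in the buffers and cryoprotectant.

The mutation could matter if it removed a ligand or squeezed out a second ion. However, Tyr799 lies at the luminal gate, outside the coordinating shell, and the tryptophan favours a closure that the wild type normally performs. Eliminating a whole site would require substantial rearrangement, which is unlikely and should be visible at 2.5 Å. Comparison with wild-type density, even at lower resolution, would check the helix packing.

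Water could also be mistaken for a weakly occupied ion, but rubidium's anomalous signal resolves that ambiguity, since water gives essentially none.

The plan should therefore give a sound count. She should collect native potassium data near 1 Å, and rubidium data just above the K edge, near 0.81 Å (about 15.2 keV), confirmed by a fluorescence scan. Low dose, high multiplicity and unmerged Friedel pairs will preserve the signal, and only isomorphous crystals should be combined. After molecular replacement, she should calculate anomalous difference and omit maps without modelled ions. A site counts if it lies enclosed between M4, M5 and M6, has a strong rubidium peak matching potassium omit density, shows oxygen ligands at roughly 2.7–3.2 Å, and refines near full occupancy with a B factor like its neighbours'. Surface and cytoplasmic peaks are excluded. The number of qualifying sites per pump, consistent across both fluoride analogues, is the occluded count.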